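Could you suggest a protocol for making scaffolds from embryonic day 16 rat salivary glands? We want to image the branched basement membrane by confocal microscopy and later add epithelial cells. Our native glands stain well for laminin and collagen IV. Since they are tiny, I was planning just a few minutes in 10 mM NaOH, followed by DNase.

Strengthen the glands first, because embryonic matrix can fold in on itself after even that little alkali. Straight after dissection, swirl them for 5 minutes at room temperature in freshly made 5 mM EDC crosslinker in 0.1 M MES, pH 4.7. Rinse, then extract. In mouse pancreas, this keeps lobules and basement membranes intact while permitting cell removal and reseeding. Your glands need their own validation, so compare native, treated and untreated samples. Adjust concentration and time to the mildest exposure that keeps branches open while nuclei, cytoplasm and E-cadherin still disappear.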